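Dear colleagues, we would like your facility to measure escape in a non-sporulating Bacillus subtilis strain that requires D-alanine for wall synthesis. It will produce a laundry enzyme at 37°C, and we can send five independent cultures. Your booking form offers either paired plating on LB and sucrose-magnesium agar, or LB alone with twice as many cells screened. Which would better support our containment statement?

Thank you for checking before booking. Either service detects an escapee only if it is also sturdy enough to multiply on the plate. Tests with a side condition like this return blanks for real positives that don't meet it. The biotin-tagging enzyme AirID, for instance, looks inactive when asked to label itself, possibly for lack of accessible sites, although it readily labels a suitable substrate.

In your strain, a partial bypass could leave the wall too weak for LB. Screening more cells would not recover that class, and your statement would be too reassuring.

We recommend the paired plating. In E. coli, LB can miss about nine in ten of the D-alanine escapees found on protective agar, probably through bursting, and can flatter a supposedly improved strain. We don't know whether your Bacillus behaves this way, but the comparison should tell us.

We will spread each washed culture on LB and on brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate, using supplemented versions for viable counts. We will read the plates until counts stop rising and restreak colonies on whichever agar produced them. You will receive two frequencies with confidence intervals, and your statement should use the larger.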